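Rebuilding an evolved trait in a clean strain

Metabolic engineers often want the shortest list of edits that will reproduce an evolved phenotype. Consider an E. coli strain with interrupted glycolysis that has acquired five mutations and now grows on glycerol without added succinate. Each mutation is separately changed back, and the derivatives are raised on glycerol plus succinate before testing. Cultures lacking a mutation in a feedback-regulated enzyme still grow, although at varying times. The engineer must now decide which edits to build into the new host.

An edit can be dropped only if the cells that grew without it had acquired no replacement. Here that is uncertain. A derivative retaining four mutations may need just one of many possible changes to escape feedback control again. Glycerol in the preculture can enrich these suppressors even though succinate allows all cells to grow. A design based on such cultures may omit an essential edit and fail.

The list should therefore be drawn up after retesting from glycerol-free precultures. Succinate is retained, and glycerol is replaced by a substrate feeding the same side of the block, such as xylose for an enolase deletion. Experience with this substitution is narrow, so candidate media should be compared for low escape and normal parental behavior.

About eight independent colonies per derivative are grown, washed, and followed individually on glycerol for at least five days, with parental and supplemented controls. Growing cultures have the whole restored gene sequenced, followed by the genome if that gene is unchanged.

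An edit stays when its removal leaves viable cells unable to grow, or when growth requires a new mutation. Uniform growth without new mutations makes it a candidate for omission, to be confirmed in the rebuilt strain.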